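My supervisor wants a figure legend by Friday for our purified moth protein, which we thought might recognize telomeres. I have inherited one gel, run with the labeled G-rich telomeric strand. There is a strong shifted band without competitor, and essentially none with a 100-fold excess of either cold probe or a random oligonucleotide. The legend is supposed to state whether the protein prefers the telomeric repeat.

I cannot tell yet. That much competitor could remove about 90% of the band while binding tenfold more weakly. More importantly, we never tried the C-rich strand, which could be a much tighter target.

I will put the G-rich strand, C-rich strand, duplex and matched scrambles on separate surface plasmon resonance surfaces and titrate the protein. Fitting equilibrium response to R = Rmax × P/(Kd + P), with P the protein concentration, gives apparent dissociation constants whose ratios measure preference. Friday's legend will report DNA binding, competition by excess unrelated DNA, and unresolved selectivity.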